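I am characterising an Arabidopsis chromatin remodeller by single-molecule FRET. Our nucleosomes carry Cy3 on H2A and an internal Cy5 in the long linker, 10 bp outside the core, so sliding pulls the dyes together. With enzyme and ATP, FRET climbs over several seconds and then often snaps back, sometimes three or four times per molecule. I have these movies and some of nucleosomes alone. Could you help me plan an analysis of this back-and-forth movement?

Your Cy5 has to enter the tightly wrapped core. It may obstruct sliding there and let the DNA slip back, so each cycle could be a failed attempt.

Before analysing reversals, run a native-gel sliding assay on this exact construct beside unlabelled and exit-labelled versions, matching linkers and conditions. Compare product positions and the fraction shifted, which is product intensity divided by total nucleosome intensity.

Then add movies with enzyme only and with enzyme plus a non-hydrolysable ATP analogue. Binding alone can give about half the rise and equally frequent resets. Compare peaks and reset frequencies within one octamer labelling class, excluding blinking and bleaching, and credit hydrolysis only with the excess.

If your construct slides poorly, report inward DNA movement with possibly dye-induced abortive attempts. Measure productive steps with an exit-side dye, keeping the entry linker long. If it slides normally and resets need ATP, real reversal remains reasonable.

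The evidence for obstruction covers one enzyme and one label position, and other labs' results are mixed, so let your own gel decide.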